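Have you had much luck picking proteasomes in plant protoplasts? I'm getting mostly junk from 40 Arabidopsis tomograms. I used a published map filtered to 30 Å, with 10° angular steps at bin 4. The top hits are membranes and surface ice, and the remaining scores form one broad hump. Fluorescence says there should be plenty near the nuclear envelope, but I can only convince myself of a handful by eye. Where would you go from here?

My best bet is that membranes and ice are swamping a weak signal. Mask both out, along with the lamella surfaces, and search within about 100 nm of the nuclear envelope in your thinnest, best-aligned tomograms.

Check the template's pixel size and contrast, then match ribosomes as a control. If those fail too, suspect alignment, CTF or handedness, which a mirrored template will test.

Otherwise, rerun in pytom-match-pick at 8 to 10 Å per voxel with 7° steps, CTF weighting, whitening and random-phase correction. Relax the 30 Å filter and use a single-capped template to catch both 26S forms.

Real particles may sit inside that hump, so pick generously and classify, trusting classes that recover omitted features, such as a second cap. Failing that, hand-pick from denoised tomograms to train DeepFinder.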